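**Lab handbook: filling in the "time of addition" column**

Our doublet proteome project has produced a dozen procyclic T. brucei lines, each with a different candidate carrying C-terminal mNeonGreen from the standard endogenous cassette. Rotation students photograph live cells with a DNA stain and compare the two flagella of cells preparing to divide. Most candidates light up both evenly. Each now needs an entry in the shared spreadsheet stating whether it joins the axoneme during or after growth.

1. **Enter even labelling as "fusion enters early; native timing unconfirmed".** Our cassette can make a late protein look early while its location stays correct. Replacement of the 3′ untranslated region (UTR) or interference with binding may be responsible. Few cases are known, so test each candidate.
2. **Tag the other end, keeping the gene's own 3′ UTR.** This is the step that matters most, since photographing more of the original cells repeats any bias.
3. **Stay with mNeonGreen.** A slower fluorophore could dim the new flagellum by itself.
4. **Measure cells with one nucleus and two kinetoplasts.** Their anterior, old flagellum provides an internal reference for the posterior, new one.
5. **Calculate new/old intensity per micrometre after background subtraction.** This removes the effect of length. Skip very faint cells, whose ratios are mostly noise.
6. **Chart each construct against new flagellum length.** Pooling would blur a disagreement.
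7. **Enter "during growth" when both give about one.** If the N-terminal line alone prefers old flagella, enter "possibly late" and request antibody staining or electron microscopy of wild-type cells, because either fusion could be misbehaving.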